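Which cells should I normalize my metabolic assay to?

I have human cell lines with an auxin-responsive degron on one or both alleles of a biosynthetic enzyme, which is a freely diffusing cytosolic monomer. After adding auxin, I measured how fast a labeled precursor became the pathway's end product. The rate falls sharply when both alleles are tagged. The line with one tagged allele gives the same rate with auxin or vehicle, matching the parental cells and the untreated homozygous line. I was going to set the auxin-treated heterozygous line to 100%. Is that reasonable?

Your rates come from enzyme molecules that each work alone in solution. Removing one leaves the others functional, and a pathway with spare capacity can keep its usual flux on a reduced supply.

Treated heterozygotes can be poor references when the target helps hold an assembled structure together, as cohesin does. Tagged subunits are incorporated and then destroyed in place, and the structure may show roughly half the full defect despite the untagged allele. Experience with this varies between laboratories, so protection by a wild-type copy should be checked for each target.

Your enzyme is a free monomer, so there is no assembly to undermine. Your auxin and vehicle measurements also supply the check, because they show that the remaining enzyme sustains the rate.

Normalize as you intended:

Relative flux (%) = 100 × treated homozygous rate ÷ treated heterozygous rate.

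Calculate this within each independent experiment, after correcting for cell number, and report the mean with its confidence interval. Include the vehicle values so that readers can see that the reference is unaffected.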